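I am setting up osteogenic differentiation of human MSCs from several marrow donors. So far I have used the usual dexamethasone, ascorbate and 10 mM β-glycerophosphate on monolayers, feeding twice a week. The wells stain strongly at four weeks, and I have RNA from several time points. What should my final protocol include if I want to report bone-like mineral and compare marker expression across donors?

**Best answer:** A quick write-up would treat strong staining as bone-like mineral and every expression difference as a property of the donor. Neither follows. Your cells largely set their own phosphate dose by cleaving β-glycerophosphate with alkaline phosphatase, whose expression can differ tens of times between people. Cleavage speeds up as cultures mature, and feeding removes what has accumulated. Free phosphate tends to raise osteocalcin and osteopontin at moderate doses, while lowering alkaline phosphatase and bone sialoprotein transcripts.

The most useful change is to **swap β-glycerophosphate for 3 mM sodium phosphate**.

1. Bring 0.3 M dibasic sodium phosphate to pH 7.4 with 0.3 M monobasic, which takes roughly a 4:1 mixture. Filter-sterilize it.
2. Dilute it a hundredfold in low-glucose DMEM containing 10% serum. Total phosphate will be around 4 mM. Do not add 10 mM, which worsens the mineral and suppresses collagen synthesis.
3. Supplement with dexamethasone at 100 nM, ascorbate-2-phosphate at 50 µM and HEPES at 20 mM. These are workable levels rather than proven optima.
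4. Induce at confluence on gelatin-coated plates for 28 days, with two feeds and one fresh medium batch each week. Run an induced RNA control lacking the extra phosphate.
5. Use Tris-buffered saline, never PBS, for washing and fixation. Scrape each layer into 1 M HCl, hold at 37 °C for 48 hours, and centrifuge.
6. Quantify calcium by o-cresolphthalein complexone and phosphate by malachite green. Give both amounts and the molar Ca/P.

If Ca/P falls well short of bone's 1.63, suspect nonspecific precipitation. Stains and infrared spectra can both miss it, and high marker expression does not rule it out. Use X-ray diffraction to establish the phase, because the extract includes ions bound to protein.

Support for this recipe is narrow, and other groups have had varying success. Pilot it with your serum, checking the ratio and whether phosphate holds steady between feeds.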